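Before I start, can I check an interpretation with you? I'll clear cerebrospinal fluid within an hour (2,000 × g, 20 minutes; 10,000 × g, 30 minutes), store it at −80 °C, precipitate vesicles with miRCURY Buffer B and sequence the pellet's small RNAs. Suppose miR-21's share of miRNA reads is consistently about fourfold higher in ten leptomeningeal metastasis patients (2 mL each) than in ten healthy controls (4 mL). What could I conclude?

Buffer B is a polymer precipitant, so it brings down most small particles left in the fluid. That makes me wonder about organelles from broken cells, since the patients' fluid will probably be more cellular. But your 2,000 × g spin removes cells within the hour, and 10,000 × g removes mitochondria and most large fragments. Both come before freezing, so there are essentially no cells left to burst on thawing. What little debris escapes is unlikely to produce a consistent fourfold shift.

Then there's 2 mL versus 4 mL. That affects total yield, but you're comparing shares of reads, and an abundant miRNA like miR-21 should be well sampled in both.

So I'd conclude that miR-21 is relatively enriched, about fourfold, in the CSF vesicle preparation of these patients compared with healthy controls, making it a reasonable candidate marker. I'd report it as a share of miRNA reads in the vesicle-enriched fraction, since precipitation also collects some protein-bound RNA and read shares don't give copies per mL.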